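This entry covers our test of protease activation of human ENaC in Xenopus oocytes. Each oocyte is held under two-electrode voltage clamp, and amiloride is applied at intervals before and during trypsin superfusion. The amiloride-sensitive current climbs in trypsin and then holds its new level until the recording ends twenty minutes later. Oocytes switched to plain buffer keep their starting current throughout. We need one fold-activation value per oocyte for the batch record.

Most people would divide the plateau current by the starting current, and that is the right calculation here.

1. Look over the time courses, because the ratio needs two stable levels. In microdissected mouse tubules, the trypsin response peaks within minutes and fades, and currents in the late connecting tubule and early collecting duct also rise unprompted. Such recordings need a fixed early reading corrected with mock-treated cells. These oocytes hold their response and stay level in buffer, so neither problem applies.
2. Subtract the current in amiloride from the unblocked current just before trypsin. This removes leak from the baseline.
3. Repeat the subtraction on the plateau. The exact minute is unimportant because the level holds.
4. Divide the second difference by the first. No drift correction is needed, since buffer alone changes nothing.
5. Enter both absolute currents beside the ratio, because small baselines make ratios noisy. Label the result as activation by trypsin, since current alone does not count uncleaved channels.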